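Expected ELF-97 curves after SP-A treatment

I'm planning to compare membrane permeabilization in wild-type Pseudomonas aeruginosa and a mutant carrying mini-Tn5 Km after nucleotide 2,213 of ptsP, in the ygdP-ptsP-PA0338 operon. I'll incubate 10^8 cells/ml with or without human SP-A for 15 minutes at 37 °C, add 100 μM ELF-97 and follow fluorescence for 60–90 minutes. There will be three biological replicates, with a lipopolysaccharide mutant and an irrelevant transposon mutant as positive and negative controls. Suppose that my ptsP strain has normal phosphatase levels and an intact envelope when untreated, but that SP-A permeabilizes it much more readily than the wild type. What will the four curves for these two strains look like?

Let's follow the signal first. ELF-97 phosphate crosses an intact outer membrane poorly. Once it reaches the periplasmic phosphatases, it is cleaved to an insoluble fluorescent product. With equal enzyme levels, we can read the rate of fluorescence gain mainly as substrate access.

Now we can ask what else the transposon does. Besides interrupting ptsP, it could reduce transcription of PA0338 downstream. That is plausible in an operon, and the irrelevant insertion would not control for it. However, we have already specified this strain's phosphatase levels, resting envelope and SP-A sensitivity. Whichever gene is responsible, the curves will be the same. Polarity matters when we assign the phenotype to ptsP, which would take complementation with ptsP alone.

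SP-A also has side effects to consider. It can aggregate bacteria, and its storage buffer may contain EDTA, which itself loosens the Pseudomonas outer membrane. With matched buffer in the untreated wells, we would see any such background. Clumping could add noise or slow substrate access, but it would have to be severe and selective for the mutant to erase a large permeability difference, and nothing here suggests that. Likewise, the product's need to precipitate can introduce a short lag, but the faster-cleaving sample crosses that threshold first, so the order is preserved.

We should therefore draw the two untreated curves low and nearly superimposed, drifting slowly upwards. Wild type with SP-A will lie somewhat above them, or close to them if it resists that dose well. The ptsP mutant with SP-A will rise earliest and most steeply, staying clearly highest over the 60–90 minutes and probably resembling the treated lipopolysaccharide mutant. It may flatten late if substrate runs down, so we should compare slopes over the early, approximately linear stretch.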